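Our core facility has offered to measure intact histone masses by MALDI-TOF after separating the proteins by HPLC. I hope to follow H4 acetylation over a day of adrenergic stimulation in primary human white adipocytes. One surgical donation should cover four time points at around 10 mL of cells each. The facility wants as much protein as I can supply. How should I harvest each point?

Your spectra will come from whatever histone survives preparation, and fat cells can lose much of theirs during conventional nuclear isolation. Acidifying them whole may double or triple your supply. At each harvest, drain and Dounce the cells in roughly their own volume of 0.33 M H₂SO₄. Float off the lipid (250 × g, 10 minutes), then tumble solids and liquid together for two hours at 4°C. Centrifuge cold (100,000 × g, one hour) and precipitate the dissolved histones with 25% trichloroacetic acid. The gain is not widely confirmed, so try both preparations on spare cells.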